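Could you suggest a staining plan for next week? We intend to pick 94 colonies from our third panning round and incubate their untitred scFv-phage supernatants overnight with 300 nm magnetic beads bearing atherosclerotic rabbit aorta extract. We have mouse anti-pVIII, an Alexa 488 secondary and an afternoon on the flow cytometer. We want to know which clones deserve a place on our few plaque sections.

Put the anti-pVIII directly into the overnight bead and phage mixture, at 1 µg/mL, before any spin or wash. Leave it for an hour at room temperature, centrifuge at 8,000 × g for ten minutes, wash once in PBS and add your secondary.

On these beads, that order keeps nonspecific fluorescence low and level from 10^8 to 10^10 pfu/mL. Pelleting first raises it at the upper titres, even for phage without scFv, so you could waste sections on clones that merely grow well. Advance those reaching twice the average signal of scFv-free control phage.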